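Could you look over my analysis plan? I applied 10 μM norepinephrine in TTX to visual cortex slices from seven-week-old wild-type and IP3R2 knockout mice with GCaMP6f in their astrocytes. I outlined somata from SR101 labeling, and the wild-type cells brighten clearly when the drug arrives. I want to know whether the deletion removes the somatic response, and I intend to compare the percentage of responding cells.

Go ahead and count somata exceeding their pre-drug mean by four standard deviations, then compare percentages across mice. Counting can mislead in the ventral tegmental area, where knockout somata may keep a smaller, sustained response and labs disagree about whether even wild types respond. Your slices are cortical, however, and there the deletion largely silences somata. Your wild types also respond clearly, so a count answers your question. Preparations vary, so check your calls against a few raw traces, and keep your conclusion to somata.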